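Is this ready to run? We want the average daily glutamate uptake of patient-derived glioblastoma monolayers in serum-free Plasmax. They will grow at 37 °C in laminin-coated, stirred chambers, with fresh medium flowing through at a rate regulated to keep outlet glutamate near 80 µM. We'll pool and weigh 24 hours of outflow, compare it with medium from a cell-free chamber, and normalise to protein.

Getting a rate from one day-long collection makes me ask whether the process could stop partway, because the idle hours would then drag down the average. That can happen in a dish fed once daily. Such cells may use up their 100 µM or so of glutamate within about three hours, although reports are mixed and static cultures need checking individually.

For that error to arise, the supply has to run out. Yours is continually replaced, with the outlet held near 80 µM, so the cells have glutamate throughout and the pooled outflow records a full day of uptake.

Go ahead as written. Multiply the concentration difference in µM by the collected volume in mL, then divide by 24 hours and by protein in mg. That gives mean net uptake in nmol per hour per mg.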